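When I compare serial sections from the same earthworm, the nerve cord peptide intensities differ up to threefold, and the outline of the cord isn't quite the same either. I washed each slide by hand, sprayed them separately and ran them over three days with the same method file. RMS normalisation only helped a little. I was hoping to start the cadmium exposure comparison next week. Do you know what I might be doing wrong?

Most likely it's batch variation from separate washes, sprays and runs, which RMS normalisation can't undo.

- Wash slides together in one rack with timed steps, dry them identically, and spray them together with a labelled peptide standard for normalisation.
- Check the outline optically before washing and after drying. Ganglia naturally come and go along the cord, changing both shape and peptide content, so compare matched levels. New cracks or shrinkage implicate the prep. If cracks appear only as sections dry, test critical point drying straight from alcohol on a spare, since it avoids surface tension.
- Control instrument drift with daily calibration and a homogenate section on every slide.

Before starting, run adjacent sections on one slide in one session. If they agree within about 20 to 30%, batching was the problem. Then put control and cadmium sections on every slide, randomise acquisition order and treat worms as your replicates.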